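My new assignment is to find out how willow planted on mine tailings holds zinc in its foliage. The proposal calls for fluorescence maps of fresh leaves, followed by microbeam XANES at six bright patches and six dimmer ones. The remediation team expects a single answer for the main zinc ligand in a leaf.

Twelve tiny spots are being asked to speak for an entire leaf. Even if they match, that won't establish uniform speciation. In zinc-rich spinach, bright and dim points can look similar while hotspots and ground leaf suggest different main ligands. Willow may behave differently, but that is reason enough to check. I'll add a bulk spectrum, using the same zinc foil calibration and fitting standards as for the spots. Each spot will go into the report as a local result with its relative loading, and the team's answer will come from the bulk.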